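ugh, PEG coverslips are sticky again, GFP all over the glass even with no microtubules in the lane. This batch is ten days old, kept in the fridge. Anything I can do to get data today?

Your best bet is to block the surface you have. Flow in 1% Pluronic F-127 in BRB80 for 10 minutes, wash, then give it 5 minutes with 1 mg/mL kappa-casein. Keep about 0.5 mg/mL casein in the motor and imaging buffers too. Ten days in a damp fridge can leave PEG patchy, and the blockers cover the gaps.

Aggregated protein is the other likely culprit, especially if the spots vary a lot in brightness. Spin a fresh aliquot at about 100,000 g for 10 minutes in the cold and use the lowest workable concentration. To tell the two apart, try a GFP protein that has behaved before in one lane. If that sticks too, blame the glass. Check a buffer-only lane as well, in case the spots are fluorescent dirt.

If blocking fails, borrow newer coverslips or use hydrophobic silanized ones with adsorbed anti-tubulin antibody followed by F-127, which takes about half an hour if the glass is ready. Moderate background is often tolerable anyway, since moving motors stand out as diagonals on kymographs, though I wouldn't trust landing rates.

Store the next batch dry at -20 °C, vacuum sealed with desiccant in single-day packs, and let each warm up before opening so water doesn't condense on it.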